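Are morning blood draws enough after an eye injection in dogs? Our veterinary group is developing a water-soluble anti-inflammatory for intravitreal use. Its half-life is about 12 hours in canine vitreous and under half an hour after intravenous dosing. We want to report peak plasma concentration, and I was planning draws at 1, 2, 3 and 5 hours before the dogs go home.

You could be sending them home while levels are still climbing. Your schedule assumes that drug reaches blood as soon as it leaves the vitreous, but an intervening stage can be almost as slow as vitreal loss itself.

Simulate two inputs to your intravenous model. One is direct, k1·A, where A is the vitreal amount and k1 = ln(2)/12 per hour. The other is k2·B, from a transit pool obeying dB/dt = k1·A − k2·B. Try k2 at one-third, one and three times k1. Equal rates put your peak around 18 hours, and considerably lower than direct entry predicts.

Keep the early draws, though. Reports are few and conflicting, some drugs peak quickly, and there is no established way to scale k2 to dogs. Check by adding 0.5, 8, 12, 18, 24, 30, 36, 48 and 72 hours.

Then estimate k2 from those samples, leaving the vitreal and systemic rates at their measured values. See which model follows the climb, maximum and decline. Total AUC won't help, because it is the same for both.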